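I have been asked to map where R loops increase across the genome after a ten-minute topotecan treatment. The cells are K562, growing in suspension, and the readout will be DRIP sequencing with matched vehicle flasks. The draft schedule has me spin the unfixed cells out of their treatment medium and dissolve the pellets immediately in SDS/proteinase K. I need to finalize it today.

Topotecan traps topoisomerase I reversibly, just as camptothecin does. If I dissolve those pellets immediately, I will leave permanent nicks that probably let adjacent hybrids escape, mainly from treated DNA. Deeper sequencing cannot bring them back. I will wash with PBS, resuspend in warm drug-free medium, and allow about 15 minutes for resealing, including the final spin, before adding SDS. Every flask gets the same interval. I am borrowing that timing from limited camptothecin evidence, so I will first compare it with immediate lysis by qPCR at strongly transcribed genes.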